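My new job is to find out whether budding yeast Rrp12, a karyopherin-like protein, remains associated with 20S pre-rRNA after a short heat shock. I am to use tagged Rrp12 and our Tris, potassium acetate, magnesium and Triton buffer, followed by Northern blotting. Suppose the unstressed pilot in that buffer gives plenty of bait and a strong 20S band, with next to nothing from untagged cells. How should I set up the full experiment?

A band in this assay appears when a particle stays attached to the bait through binding and washing, carrying its RNA into the eluate. The signal therefore depends on the buffer as well as on the cell. That becomes a problem with yeast Crm1, which can be captured in Tris/Triton without any detectable 20S or 27S, its known cargoes. Faced with that, I would try the phosphate/NP-40 formulation containing EDTA, fluoride and vanadate.

Rrp12's resemblance to transport receptors brings that case to mind. But the supposed pilot has the very RNA I want, strongly enriched in the very buffer I intend to use. There is no missing cargo to rescue.

I'll harvest heated and unheated cultures together with matching untagged controls, use equal amounts of extract, and wash all the beads identically. Part of each eluate goes to a Western and the remainder to the Northern. I'll express 20S relative to recovered Rrp12 and check the inputs, since heat may change how much precursor is available. The experiment goes ahead in our usual buffer.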